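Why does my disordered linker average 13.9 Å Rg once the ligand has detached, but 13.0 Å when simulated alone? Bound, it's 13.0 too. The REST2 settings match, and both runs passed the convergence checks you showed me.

Most likely your detached frames are a biased sample, which can happen even when convergence checks pass. The ligand may capture compact conformations, leaving extended ones in a poorly sampled detached set. At equilibrium, a truly noninteracting linker should match the one simulated alone, so the gap suggests limited sampling or lingering ligand influence.

Use the linker alone as your reference. With both at 13.0 Å, binding causes no detectable change in mean size, so report the 0.9 Å as a mismatch and don't call it compaction. If the linker forms transient helix, compare Rg and helicity jointly, since compact helical states can gain population at unchanged mean Rg.

To trace the gap, count the independent detached episodes and bootstrap over them. If they're few, 13.9 Å may be noise. Then recalculate with ligand distances beyond 6, 10 and 15 Å, using periodic distances and only the unscaled replica. A return towards 13.0 Å implicates your cutoff or lingering interactions.

If the gap persists, compare box sizes and check for periodic image contacts, then run an independent repeat and try a larger box.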